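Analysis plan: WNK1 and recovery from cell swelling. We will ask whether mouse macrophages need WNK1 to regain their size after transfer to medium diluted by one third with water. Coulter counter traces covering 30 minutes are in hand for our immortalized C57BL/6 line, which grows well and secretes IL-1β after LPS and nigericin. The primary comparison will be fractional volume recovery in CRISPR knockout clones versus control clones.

The nigericin response reveals an intact NLRP3 inflammasome, which probably kills Wnk1 nulls during cloning as they lose chloride and potassium. We will therefore edit an ASC-deficient line instead, screen 30–40 clones, and expect about a fifth to be null. Confirmed nulls will be compared with control clones from that same parent. Because the evidence for this selection is thin, we will check the yield after our first screen. Any endpoint requiring the inflammasome will use floxed Wnk1 cells, assayed promptly after Cre-mediated deletion without cloning.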